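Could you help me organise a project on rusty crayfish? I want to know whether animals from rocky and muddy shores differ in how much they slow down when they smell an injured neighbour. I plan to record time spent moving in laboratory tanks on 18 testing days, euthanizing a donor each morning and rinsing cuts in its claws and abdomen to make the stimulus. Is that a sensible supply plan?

You may need fewer donors. Despite the belief that freezing inactivates alarm cue, northern crayfish cut-site rinse still reduces movement after about a month at −20°C, even diluted afterwards to one donor per 10 L. However, results differ between labs, and this isn't established for rusty crayfish.

Freeze a small batch for as long as your project will last. Then compare it with water and with fresh rinse, giving both rinses at your working dose. Keep using fresh donors meanwhile, and switch to frozen aliquots only if they match fresh and beat water.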